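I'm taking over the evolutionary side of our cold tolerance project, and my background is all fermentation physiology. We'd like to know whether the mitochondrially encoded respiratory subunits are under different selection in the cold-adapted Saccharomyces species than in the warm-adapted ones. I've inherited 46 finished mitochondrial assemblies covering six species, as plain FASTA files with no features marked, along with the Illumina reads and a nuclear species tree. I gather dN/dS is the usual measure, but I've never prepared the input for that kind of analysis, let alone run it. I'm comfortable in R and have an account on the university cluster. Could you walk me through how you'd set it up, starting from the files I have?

I'd annotate the assemblies, build a codon alignment for each gene, and compare cold and warm branches with codeml in PAML.

Run MFANNOT with genetic code 4 to define coordinates, because under code 3 it accepts ATA as a start and can add upstream noncoding DNA to your genes. Then extract the spliced coding sequences of cox1, cox2, cox3, cob, atp6, atp8 and atp9, and translate them yourself with code 3, the yeast mitochondrial code. Compare their translations with curated S. cerevisiae proteins, checking that each starts at the conserved ATG and correcting wrong exon boundaries. Check suspicious bases by mapping your reads.

Align the proteins with MAFFT, convert to codon alignments with PAL2NAL, and remove terminal stops. Set the yeast mitochondrial code in every step after annotation, noting that codeml calls it icode = 2.

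Start with one representative per species, because polymorphism within species distorts dN/dS. Saccharomyces mitochondria recombine and introgress, so compare IQ-TREE gene trees with your nuclear tree and screen with HyPhy's GARD. Concatenate genes that agree, and analyse the others on their own trees.

Label cold branches #1 and compare one ratio (model = 0) with two (model = 2), using NSsites = 0 and CodonFreq = 2. Test twice the log likelihood difference against chi-squared with one degree of freedom, correct across genes, and repeat with different representatives.

A higher ratio can mean relaxed constraint, which HyPhy's RELAX helps assess, while McDonald-Kreitman tests can use all 46 strains. Six species give little power, and if your cold species form one clade, you can't separate temperature from shared ancestry.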